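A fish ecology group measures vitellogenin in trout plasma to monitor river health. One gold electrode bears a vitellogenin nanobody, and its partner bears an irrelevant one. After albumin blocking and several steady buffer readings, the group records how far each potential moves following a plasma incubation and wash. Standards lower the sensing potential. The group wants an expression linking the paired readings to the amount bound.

Let binding lower the sensor by B. Plasma contact also adds nonspecific shifts, u on the sensor and v on its partner, giving

difference = (−B + u) − v.

The apparent drop is therefore B + v − u. Buffer readings say nothing about u or v, because protein triggers them. Albumin does not reliably prevent them, and washing the protein away need not undo them. A positive v can thus make an unexposed fish look affected.

Since different nanobodies need not shift equally, recovering B means making both terms small:

1. Refrigerate every electrode overnight at 4 °C in 1× PBS containing 10 nM lysozyme.
2. Wash with 1× PBS and equilibrate in blank sample buffer for 15 minutes at room temperature.
3. Wash and read in 0.001× PBS before and after each 15-minute plasma incubation.

This remedy is empirical and little tested. Verify that vitellogenin-free plasma leaves both electrodes within blank variation and that standards move only the sensor. Positively charged lysozyme may associate with acidic analytes, so screen other dilute protein blockers if the standards' response suffers.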